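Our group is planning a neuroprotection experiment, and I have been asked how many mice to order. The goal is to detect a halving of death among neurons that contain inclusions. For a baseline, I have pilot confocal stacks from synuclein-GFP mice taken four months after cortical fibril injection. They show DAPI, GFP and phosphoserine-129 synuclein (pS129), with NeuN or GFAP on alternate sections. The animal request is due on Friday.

My sample size depends on the baseline death rate. Counting only pS129-positive inclusions could understate it and inflate the order, because the few negative ones often occupy pyknotic cells. I'll hide that channel, mark bright compact or flame-shaped GFP, and only afterwards score pyknosis, pS129 and cell type, keeping unlabeled cells. The bias is poorly quantified, so I'll measure it here. Astrocytes far outlive affected neurons and may hold most inclusions by now, so I'll tally them separately. The neuronal pyknotic fraction and its variation between mice will feed the power calculation.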